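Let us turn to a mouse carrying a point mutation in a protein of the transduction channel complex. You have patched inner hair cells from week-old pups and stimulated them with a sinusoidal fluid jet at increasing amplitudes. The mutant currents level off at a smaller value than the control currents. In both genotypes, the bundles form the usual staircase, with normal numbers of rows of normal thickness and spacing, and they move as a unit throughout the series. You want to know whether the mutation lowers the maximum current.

These traces arise because the jet alternately pushes and pulls the bundle. Movement toward the tallest row tensions the tip links and opens channels, while movement away closes them. Once the deflection is large enough in both directions, the peaks flatten, and the distance between them measures the maximum transduction current.

Before accepting a plateau, ask whether the stimulus could have missed part of the bundle. That becomes a concern when rows are extra, thickened or crowded. Such bundles can move poorly, and increasing the drive may tear the rows apart before all the channels contribute. For them, you would keep the amplitude safe, insert an excitatory step between two matching bursts, and see whether the second response exceeded the first.

Now look at our animals. Their bundles have normal architecture and move together all the way to saturation. The mechanical reason for distrusting the plateau is absent, so the sinusoid alone will do.

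Proceed in the standard way. First, confirm that age, cochlear position, holding potential and solutions match between the groups, and that the recordings meet your usual limits for leak and series resistance. Second, find the sweeps in each cell where the peaks are flat and a further increment of drive adds no current. Third, check that the response stayed stable, and exclude anything recorded after a lasting decline. Fourth, average several saturated cycles and subtract the current in the inhibitory phase from that in the excitatory phase. The magnitude of that difference is the cell's maximum. Finally, compare the genotypes, remembering that cells from one pup are not independent animals.

If the difference holds up, report that the mutation lowers the maximum current. Whether there are fewer working channels or each passes less current is a question for another experiment.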